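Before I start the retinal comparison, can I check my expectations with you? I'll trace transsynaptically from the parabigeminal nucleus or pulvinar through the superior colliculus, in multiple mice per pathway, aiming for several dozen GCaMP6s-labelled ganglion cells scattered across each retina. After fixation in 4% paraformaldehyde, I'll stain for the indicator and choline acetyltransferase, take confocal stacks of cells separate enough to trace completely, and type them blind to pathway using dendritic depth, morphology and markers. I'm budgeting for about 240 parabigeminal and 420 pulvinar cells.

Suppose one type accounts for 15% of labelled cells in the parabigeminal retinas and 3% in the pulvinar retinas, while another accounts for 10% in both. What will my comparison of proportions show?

I'll turn the percentages into cells first. The first type would give about 36 of 240 parabigeminal cells and 13 of 420 pulvinar cells, while the second would give about 24 and 42.

Could tracing only well-separated cells distort that? Large arbors overlap more often, so they might be dropped preferentially. But several dozen cells scattered over roughly 15 square millimetres is sparse labelling, and the same selection rule applies to both pathways. To create or erase 15% versus 3%, a type's relative chance of being included would have to differ five- to sixfold between pathways. Occasional overlaps might shift the percentages a little, but I can't see them doing that.

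I also wonder whether cells from the same mouse resemble each other enough to weaken the comparison. Treating cells as independent, the 12-point gap has a standard error of about 2.5 points. Even if variation between mice doubled the variance, the gap would exceed three standard errors.

So I expect your comparison to show the first type clearly enriched in the parabigeminal pathway, about fivefold, with a rough 95% interval of 7 to 17 percentage points for the difference, somewhat wider after allowing for mouse. The second should show no detectable preference, with a difference near zero, give or take about five points. That supports one type preferentially feeding the parabigeminal pathway and another making up a similar share of the labelled input to both.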